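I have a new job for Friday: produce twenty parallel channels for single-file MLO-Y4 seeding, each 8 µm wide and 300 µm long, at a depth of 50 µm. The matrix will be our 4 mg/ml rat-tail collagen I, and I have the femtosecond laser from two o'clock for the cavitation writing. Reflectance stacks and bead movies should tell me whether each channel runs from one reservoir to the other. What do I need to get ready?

The obvious move is to set the collagen over Friday lunch and carry it straight to the microscope. But I would then lose my channels, because in gel that fresh they close as the bubbles collapse. Written a day after setting, they hold. Incomplete crosslinking might explain the difference, and the wait works whatever the reason. So this job really starts on Thursday. I will have the collagen gelled before two that afternoon and leave it covered with buffer for the full 24 hours before I write.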